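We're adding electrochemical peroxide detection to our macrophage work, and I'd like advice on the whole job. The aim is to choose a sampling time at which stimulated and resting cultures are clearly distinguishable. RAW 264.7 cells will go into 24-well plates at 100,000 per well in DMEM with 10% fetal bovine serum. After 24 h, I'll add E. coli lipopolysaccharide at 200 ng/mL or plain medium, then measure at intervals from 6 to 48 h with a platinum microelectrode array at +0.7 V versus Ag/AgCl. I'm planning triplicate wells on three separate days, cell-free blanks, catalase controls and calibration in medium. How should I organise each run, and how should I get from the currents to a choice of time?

Choose the earliest time at which the catalase-sensitive signal is clearly higher in stimulated than resting wells on all three days, preferably with the next time point agreeing.

Use separate triplicate wells for each condition at, say, 6, 12, 18, 24, 36 and 48 h, with cell-free blanks incubated alongside. On each measurement day, let the electrode settle and calibrate with fresh peroxide in warm, complete medium, reading promptly because serum and any pyruvate consume it. Alternate stimulated and resting wells, keeping electrode height, temperature and reading time fixed. Record a steady current, add catalase and record again, then recheck a standard to follow fouling.

Take the current removed by catalase, subtract the corresponding blank value and divide by the calibration slope. This matters because other medium components and nitric oxide products can also oxidise at +0.7 V. Average the triplicates, then plot each day's stimulated-minus-resting difference against time, treating days as your three replicates. Look for a gap well above both the well-to-well scatter and roughly three standard deviations of the blank.

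Could the lipopolysaccharide kill enough cells to mislead you? At 200 ng/mL, a routine activating dose, RAW 264.7 cells should stay largely viable through the first day. Slower growth or some later death would tend to narrow the gap, and you are choosing on the gap per well anyway, so it doesn't alter the plan.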